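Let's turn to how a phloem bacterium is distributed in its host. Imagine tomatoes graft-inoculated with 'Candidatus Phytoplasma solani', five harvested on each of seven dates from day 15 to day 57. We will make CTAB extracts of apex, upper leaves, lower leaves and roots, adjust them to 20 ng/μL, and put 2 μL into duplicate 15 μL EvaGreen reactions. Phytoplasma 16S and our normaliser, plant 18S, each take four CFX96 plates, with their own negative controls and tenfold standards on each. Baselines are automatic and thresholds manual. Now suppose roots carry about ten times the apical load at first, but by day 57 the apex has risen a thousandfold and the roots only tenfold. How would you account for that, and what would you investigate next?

Let's put relative numbers on the board. We start with the apex at 1 and the roots at 10, and finish with the apex at 1,000 and the roots at 100. Both rise, but their ratio swings a hundredfold.

Could spreading samples over four plates produce that? We would need a differential error of about 6.6 cycles at good efficiency. Run-to-run shifts are usually roughly a cycle or less, and each plate has standards that shift with its samples. Reading each sample against its own plate's curve, at the same threshold, removes most of that error.

We should also check our denominator, because plant 18S counts DNA from all cells, while phytoplasmas live in sieve elements. Differences in phloem proportion, including changes in a deformed apex, could plausibly move the ratio a few-fold. They are very unlikely to explain a hundredfold swing, although our unit remains phytoplasma DNA per unit of plant DNA.

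So we read this as a real change in distribution, most likely reflecting transport towards sinks followed by local multiplication. Phloem flow from the graft initially delivers bacteria to the roots, a strong sink. The apex also imports sap and, once colonised, keeps supplying new sieve elements, allowing a much larger rise. The roots still gain tenfold, so we need not suppose that the population has left them.

Next we would check whether young importing leaves follow the apex while mature exporting leaves lag, and whether the crossover coincides with symptoms. We would then trace carbon flow and alter sink strength by shading or defoliation. Pairing that with phytoplasma transcript measurements and microscopy of sieve elements would help distinguish greater delivery to the apex from better growth there.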